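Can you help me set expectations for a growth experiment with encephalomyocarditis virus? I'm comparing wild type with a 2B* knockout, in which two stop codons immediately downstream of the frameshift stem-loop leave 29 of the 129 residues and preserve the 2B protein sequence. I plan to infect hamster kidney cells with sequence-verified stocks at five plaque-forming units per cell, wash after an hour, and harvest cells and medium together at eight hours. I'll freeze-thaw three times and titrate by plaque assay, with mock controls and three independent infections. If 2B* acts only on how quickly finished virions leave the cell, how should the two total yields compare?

Let's start with what this harvest measures. Freeze-thawing cells with their medium works for sturdy viruses that become infectious inside the cell and need no budding or maturation on exit. EMCV is a non-enveloped picornavirus with those properties, so we recover finished virions from both sides of the membrane. At five plaque-forming units per cell, about 99% of cells are infected at the outset, and eight hours covers roughly one cycle. Faster release therefore buys almost no extra infections.

Next we should ask whether the mutations could change frameshifting. That would matter because ribosomes that shift never reach the downstream replication proteins, so a substantial change could alter yield independently of 2B*. But frameshifting depends on the slippery sequence, its spacing from the stem-loop, and viral 2A binding that loop, all of which we leave intact. A ribosome meets the new stops only after shifting, and it would have terminated in that frame anyway. Unshifted ribosomes still make normal 2B. We would need an unanticipated change in RNA folding, which is possible but unlikely to be large. A blot comparing structural with nonstructural proteins would check that if the yields surprised us.

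Finally, the plaque assay relies on spread, so slower release could make the knockout's plaques smaller. Each infectious unit still starts a plaque, though, and we would undercount only if we stained before the small ones became visible. We just need to let them develop, including when titrating the input stocks.

So we should expect essentially equal total yields, within ordinary titration scatter of roughly twofold. The knockout may have more virus inside cells and less in the medium, but pooling adds those together. To see the release difference itself, we would titrate cells and medium separately over several time points.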